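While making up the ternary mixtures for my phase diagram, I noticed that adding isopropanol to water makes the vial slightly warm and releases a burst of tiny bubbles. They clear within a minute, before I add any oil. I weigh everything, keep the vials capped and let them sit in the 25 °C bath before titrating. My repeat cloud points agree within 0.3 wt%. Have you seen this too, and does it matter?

What you're seeing is normal, and it doesn't matter for your phase diagram. The bubbles are dissolved air. Isopropanol holds considerably more air than water does, and the mixture can hold less than the two liquids brought in separately, so the excess comes out. The warmth is the heat of mixing, which is most noticeable at water-rich compositions as hydrogen bonds rearrange around the alcohol.

Neither effect will shift your compositions measurably. The escaping air weighs well under a milligram for a 10 g sample, and capping keeps alcohol losses negligible. The liquids also contract slightly on mixing, but working by mass takes care of that. Temperature could move the cloud point if you titrated straight away, but your wait in the bath removes the problem, and ten to fifteen minutes is normally plenty for a small vial. Agreement within 0.3 wt% is good for a visual titration, so I would carry on as you are, without degassing.

If you ever doubt an endpoint, leave the capped vial in the bath for a couple of minutes. Bubbles rise and clear from the bottom upwards, whereas true cloudiness persists or eventually separates into a second liquid layer. Remember to dry the outside of the vial before reweighing, because a clinging drop of bath water is a much larger error than anything the bubbles could cause.

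The only time the air may deserve attention is if you later cast or extrude these mixtures, since trapped bubbles can leave voids or disturb the flow. In that case, mix ahead of time and give the capped vial a few minutes in an ultrasonic bath before loading. Avoid pulling a vacuum on the finished mixture, which would strip out isopropanol and change the composition.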